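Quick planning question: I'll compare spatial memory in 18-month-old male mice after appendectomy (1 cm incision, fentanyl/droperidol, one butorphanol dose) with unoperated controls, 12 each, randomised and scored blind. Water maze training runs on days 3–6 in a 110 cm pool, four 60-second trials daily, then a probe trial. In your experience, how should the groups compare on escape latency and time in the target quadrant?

The maze depends on hippocampal learning, which is vulnerable to postoperative inflammation in old mice. Latency also depends on swimming, so could the operated animals simply be slower? They would need to remain sore or sedated, but those drugs wear off within hours, and mice generally move well three days after such a small incision. Quadrant preference also depends little on speed, and your tracks will give you swim speeds anyway. So I'd expect both groups to improve, with the operated mice showing longer escape latencies and less target quadrant time, nearer the 25% chance level. That would indicate impaired spatial memory, though twelve per group could miss a modest difference.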